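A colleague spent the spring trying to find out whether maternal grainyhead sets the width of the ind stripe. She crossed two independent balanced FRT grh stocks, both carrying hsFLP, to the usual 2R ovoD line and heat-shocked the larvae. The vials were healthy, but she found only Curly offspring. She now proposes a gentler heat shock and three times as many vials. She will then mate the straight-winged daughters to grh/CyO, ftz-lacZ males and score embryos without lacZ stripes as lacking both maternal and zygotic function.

Review: The repeat will fail too. About a third of the adults should be straight-winged, and their absence with independent alleles points to the ovoD chromosome. It is lethal over grh, probably through an insertion in the gene, although that is an inference. An unshocked cross will show that heat is not responsible.

She should cross her hsFLP; FRT grh/CyO virgins to males with ubi-GFP on the matching FRT arm, then give the larvae one to two hours at 37°C on two successive days. After mating the straight-winged virgins to GFP-free males, she should pick out nonfluorescent embryos before fixing them. These come from mutant clones, since heterozygous germlines put GFP in every egg. They will be scarce, so she should combine probes.

Her scoring also needs changing. The ftz-lacZ stripes can fail to appear without maternal grh, which could inflate her count of zygotic nulls as much as twofold. Unless about half the sorted embryos stain, she must validate a different marker or leave zygotic genotype unassigned.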